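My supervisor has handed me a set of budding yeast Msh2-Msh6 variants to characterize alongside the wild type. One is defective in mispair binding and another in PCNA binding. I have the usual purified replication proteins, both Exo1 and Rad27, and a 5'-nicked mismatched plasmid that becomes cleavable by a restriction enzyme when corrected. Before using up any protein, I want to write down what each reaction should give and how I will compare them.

I should give every variant its own nuclease-free control and measure repair against that. One shared polymerase blank is tempting, but Msh2-Msh6 itself suppresses the strand displacement by which Pol delta restores the site, and my variants will differ in how well they do so.

First I will calculate moles of Msh2-Msh6 per mole of PCNA trimer and aim for about 1.3, such as 380 fmol against 290 fmol. That slight excess should nearly erase the background, whereas ratios below one should only reduce it. The figure rests on yeast proteins with a CC mispair, so I will titrate the wild type first.

Next I will run Pol delta, PCNA, RFC and RPA alone, with each Msh2-Msh6, with nuclease, and with both, using about 1 fmol Exo1 or 5 pmol Rad27. For wild type, I predict product, then almost nothing when Msh2-Msh6 goes in, then recovery when nuclease joins it. I cannot assume the first and last yields will match. I will keep Pol delta abundant, since too little of it, or Pol epsilon instead, would leave no background to suppress.

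Without nuclease, the mispair-binding mutant should also give a nearly empty lane, because suppression works through PCNA interaction. The PCNA-binding mutant should leave much of the background, which I could easily mistake for good repair.

To avoid that mistake, I will check mobility. A displacement flap slows one fragment and leaves the other normal, while mature product has both expected sizes. I will tabulate total cut and mature DNA separately, remembering that Rad27 can produce mature bands without Msh2-Msh6, especially at high doses.

For each empty lane, I will add PCNA or cut back Msh2-Msh6 and look for returning product. That confirms suppression only. My evidence for recognition must come from complete Rad27 reactions, in which wild type should support repair and the mispair-binding mutant should fail.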